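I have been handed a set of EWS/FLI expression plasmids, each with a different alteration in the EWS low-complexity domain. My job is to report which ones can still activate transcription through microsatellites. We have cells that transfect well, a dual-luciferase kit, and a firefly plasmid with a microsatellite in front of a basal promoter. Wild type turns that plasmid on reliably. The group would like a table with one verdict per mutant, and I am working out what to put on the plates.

Our plasmid only asks whether the repeat alone is enough for a mutant. A weakened EWS domain can look nearly dead there, yet match wild type when the same repeat sits in its native promoter. Wild type works in both settings, so my positive control would never warn me. I need both designs from the first plate, because retesting only the hits would lose exactly these mutants.

First, I will clone about 1.6 kb of the NR0B1 promoter, including its microsatellite and transcription start site, into a promoterless firefly vector. The isolated reporter must carry the same repeat allele. As a precaution, I will also make a repeat-free version of each.

Next, I will run every mutant on both designs beside wild type, empty vector and an EWS-domain deletion, checking that protein levels are comparable.

For each reporter, fold induction F is firefly/Renilla divided by that ratio with empty expression vector. Relative activity is (F_mutant − 1)/(F_wild-type − 1). Replicate variation in the deletion control sets the inactive range. I will not average the reporters, since that would hide any disagreement.

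My verdicts will be active for mutants that work on both, context-dependent for those that work on one, and inactive in these assays for those that fail both. I will credit the microsatellite only where removing it lowers induction.

The native promoter can flatter a mutant whose activity on endogenous genes is only partial. I will therefore deplete EWS/FLI in Ewing sarcoma cells and rescue with representatives of each class, including negatives. RNA sequencing will let me compare the fraction of targets rescued, and the size and direction of changes, with wild-type rescue, which is itself incomplete. Transformation needs its own assay.

The evidence for this discrepancy is narrow and its frequency is unknown. My paired columns will show whether it affects our panel.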